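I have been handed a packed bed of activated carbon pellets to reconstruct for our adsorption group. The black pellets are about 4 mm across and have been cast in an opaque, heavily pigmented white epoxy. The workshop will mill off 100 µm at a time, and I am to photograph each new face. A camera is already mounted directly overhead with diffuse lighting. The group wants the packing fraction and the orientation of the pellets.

My first question is whether a picture will contain anything from below the milled plane. With tissue in paraffin it would, because the wax lets the camera see inside. I would then need an oblique, polarized view, with the lamp nudged off Brewster's angle to regain contrast without uncovering deeper structures.

Here the resin is opaque, and so is the carbon. Unexposed pellets are hidden, and exposed ones are black against white. I have no depth contamination to remove, so I will use the overhead camera as it stands.

I need a scale image, a flat-field correction, fixed exposure and a constant distance from lens to face. I will clean the surface after every pass, since carbon dust could be counted as pellet, and log the actual depth removed.

After aligning the frames on the block's edges, I will threshold them and inspect a few masks by eye. Pellet volume divided by bed volume gives the packing fraction. For orientation, I will separate touching pellets in 3D and calculate each one's principal axis.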